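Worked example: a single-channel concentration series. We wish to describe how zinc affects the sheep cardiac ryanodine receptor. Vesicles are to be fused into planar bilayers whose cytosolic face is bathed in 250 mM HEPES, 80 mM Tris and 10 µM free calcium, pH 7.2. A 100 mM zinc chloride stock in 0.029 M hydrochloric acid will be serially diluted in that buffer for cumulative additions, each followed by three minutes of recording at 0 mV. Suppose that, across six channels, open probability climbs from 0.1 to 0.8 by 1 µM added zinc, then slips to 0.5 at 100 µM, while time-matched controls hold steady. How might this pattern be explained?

Your readout is the fraction of time that current sits at the open level, so anything that changes gating or interrupts current could contribute. If zinc did nothing, the obvious candidate would be acid from the stock, since acidification inhibits this channel and might explain the late fall. However, 100 µM zinc is a thousandfold dilution, bringing only 29 µM acid into 250 mM HEPES near its pKa. The pH should move by roughly a thousandth of a unit or less. At 1 µM zinc, the acid load is a hundredfold smaller still.

Extra calcium could mimic the rise, but it would take many micromolar to do so. One micromolar zinc cannot supply that as a contaminant or by displacing it from a ligand. With inactive zinc, you would therefore expect a flat line near 0.1, as in your time controls, which also argue against rundown.

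Zinc might enter the pore at the highest concentration and cause brief blockages that are scored as closures. This would still be a zinc effect, and checking current amplitude and open-channel noise would help distinguish it from altered gating.

The likeliest explanation is a biphasic action of zinc on the channel complex. Higher-affinity binding promotes opening, perhaps by increasing calcium sensitivity, while lower-affinity binding partly inhibits it. At 100 µM the channel is still five times as active as at baseline. Report concentrations as added zinc, since the buffer binds some, and note that with 10 µM calcium present, this series does not establish whether zinc can activate the channel alone.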